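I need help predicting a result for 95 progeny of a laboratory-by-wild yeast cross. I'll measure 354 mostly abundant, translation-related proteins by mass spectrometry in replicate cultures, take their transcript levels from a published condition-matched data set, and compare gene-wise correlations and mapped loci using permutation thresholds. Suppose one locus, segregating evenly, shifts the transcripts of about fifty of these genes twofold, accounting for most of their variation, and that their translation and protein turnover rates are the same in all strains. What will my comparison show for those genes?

Those fifty or so genes should show strong positive protein–transcript correlations, and nearly all should map to the same locus in both data sets, with the same allele raising both by about twofold.

At steady state, protein abundance is transcript abundance multiplied by the translation rate and divided by the turnover rate. With those rates equal across strains, the transcript shift passes through proportionally.

Abundant, translation-related genes can have transcripts that vary too little to reveal such a relationship, but that does not apply to these fifty. A twofold difference between two groups of about 47 strains gives a standard deviation of 0.5 log2 units from the locus alone. Against a rough protein measurement error of 0.2–0.3 log2 units, and allowing for some transcript error, I would expect correlations of around 0.7–0.9, far above the single-gene threshold of about 0.2. The allele difference would be more than ten standard errors, comfortably clearing a genome-wide permutation threshold. You should see a shared hotspot in the transcript and protein maps.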